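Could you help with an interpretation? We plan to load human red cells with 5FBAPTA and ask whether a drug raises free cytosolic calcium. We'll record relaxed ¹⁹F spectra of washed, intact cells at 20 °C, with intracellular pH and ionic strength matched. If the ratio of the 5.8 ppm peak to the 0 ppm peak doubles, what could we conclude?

You are reading two forms of an indicator that can take more, which causes trouble when the visible forms are treated as a total. In red cells at 20 °C, roughly a third of the chelated calcium goes unseen, probably in a complex with protein. Someone measuring net uptake would therefore need washed lysates at 37 °C and the broad peak near 7.3 ppm.

Your quantity, however, is the free concentration. That follows from the equilibrium between free chelator and its ordinary calcium complex, and you see both. An additional pool doesn't enter that relation.

A doubled ratio would mean that free cytosolic calcium in the loaded cells had approximately doubled. Keep them intact, and multiply the bound-to-free ratio by the Kd for your conditions, as usual.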